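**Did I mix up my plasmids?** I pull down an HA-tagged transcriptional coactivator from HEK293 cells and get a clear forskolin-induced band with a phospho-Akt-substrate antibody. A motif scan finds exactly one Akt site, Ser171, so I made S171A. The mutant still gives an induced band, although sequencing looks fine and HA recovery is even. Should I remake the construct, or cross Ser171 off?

The usual move is to mutate the lone consensus match and expect a blank lane, but that assumes the antibody is as strict as your motif scanner. It can also bind PKA-type sites that have no −5 arginine. Forskolin may well induce several, in which case a correct S171A construct should keep its band. Keep both the plasmid and Ser171.

Map phosphosites with and without forskolin by mass spectrometry, watching for coverage gaps. Shortlist every induced site with basic residues just upstream. Mutate them separately, then together, until forskolin adds nothing above background.

For each construct, calculate phospho/HA with forskolin minus phospho/HA without it. Dividing by the wild-type difference gives the fraction retained, which motif scores cannot predict. Make sure the final mutant can still coactivate transcription, and put sites back singly if you need to know which ones the antibody sees.

Evidence on how often this happens is thin, so verify each site on endogenous protein using a site-specific antibody that loses its signal on the matching mutant. Also try PKA and Akt inhibitors, with known substrates as controls, before naming the kinase.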